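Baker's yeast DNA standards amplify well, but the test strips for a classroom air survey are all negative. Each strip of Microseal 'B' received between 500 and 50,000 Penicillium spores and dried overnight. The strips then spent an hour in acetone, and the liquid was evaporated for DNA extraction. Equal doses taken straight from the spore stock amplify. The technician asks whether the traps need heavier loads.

Change the extraction before raising the load. Working from the residue of an acetone soak can lose all signal even from heavily loaded film, and neither ethanol nor extra time is a dependable cure. Spike fresh strips and put each, loosely folded, directly into a bead tube with 800 µL of lysis buffer. Beat with the film inside, then purify. This adhesive withstands beating, although other brands need checking. Yields should be close to those of your stock aliquots. Sensitivity is not firmly established, so find your own limit with replicate dilutions.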